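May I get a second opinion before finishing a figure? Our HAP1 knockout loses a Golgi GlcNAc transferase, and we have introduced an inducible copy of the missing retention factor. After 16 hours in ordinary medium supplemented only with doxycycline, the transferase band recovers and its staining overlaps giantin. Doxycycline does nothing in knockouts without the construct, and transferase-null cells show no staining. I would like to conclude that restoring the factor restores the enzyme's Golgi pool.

Your conclusion is sound. Golgi recovery becomes misleading when it follows prolonged bafilomycin, which appears to keep proteins from leaving and so obscures where they would be degraded. Your cultures received only doxycycline, and your control shows that recovery requires the construct. You therefore have no need to isolate lysosomes for this claim.

Quantify the images as usual. Subtract the background measured in transferase-null cells, measure enzyme intensity within the giantin mask, and compare induced, uninduced and wild-type cells across independent replicates. Present those values beside the blot.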